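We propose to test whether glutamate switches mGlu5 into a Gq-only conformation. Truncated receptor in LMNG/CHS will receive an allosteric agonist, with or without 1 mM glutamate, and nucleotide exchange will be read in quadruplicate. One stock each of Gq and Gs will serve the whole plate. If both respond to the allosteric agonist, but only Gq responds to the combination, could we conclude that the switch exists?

**Review.** Most readers would first suspect dead Gs, but the same stock would be responding in the neighbouring wells.

My concern is that an inability is being inferred from a stripped-down system. Components around a binding site can hold it in a productive arrangement, and taking them away can abolish an effect while the obvious participants remain. Trimming the tips of a sugar chain on one antitrypsin variant, for example, cancels the binding advantage conferred by a fucose further down, probably because it acts by moving those tips.

Your discarded component is the lipid bilayer, and the casualty is Gs coupling with both ligands present. Truncated mGlu5 can show exactly your pattern in detergent, yet activate Gs with the same ligands in bicelles. The evidence is narrow and the mechanism unproven, but you risk proposing a switch that fails to operate in membranes.

Detergent can account for one lost response even when Gq activation is strong. Repeat the comparison with the same preparation in 12% bicelles of DMPC:CHAPSO at 2.8:1, including ligand-free and glutamate-only wells in both environments. If Gs responds, report an environment-dependent loss. If it doesn't, test the combination on full-length receptor in cells, measuring IP1 and cAMP, before attributing the loss to the ligands.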